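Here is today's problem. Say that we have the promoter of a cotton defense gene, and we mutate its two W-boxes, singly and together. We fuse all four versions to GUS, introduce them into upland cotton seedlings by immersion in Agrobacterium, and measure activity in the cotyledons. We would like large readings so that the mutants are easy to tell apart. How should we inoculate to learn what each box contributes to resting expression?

You will be tempted by LBA4404. With the GhGPX1 promoter, the only one behind this ranking, it yields around four times as much GUS activity as EHA105 and ten times as much as GV3101. But think about the seedling. The wound marker GhWRKY40 climbs about sevenfold with LBA4404, fourfold with EHA105 and twofold with GV3101. W-boxes bind WRKY proteins, so what you call resting expression could partly be a response to your inoculation.

That is why we take EHA105, the compromise between signal and stress. Resuspend it at OD600 0.8–1.0 and add 0.01% Tween 20, which buys signal without pushing the marker higher. Leave out Silwet L-77, which drives both up strongly. Denser bacteria and later harvests carry a similar price, so hold the density and harvest on day five.

Then measure GhWRKY40 against GhUBQ7 by qRT-PCR, and calculate induction over mock-inoculated seedlings as 2^(−ΔΔCt). LBA4404 is for occasions when signal runs short and stress is irrelevant to the question. Here stress bears directly on the question, so put all four constructs into EHA105.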